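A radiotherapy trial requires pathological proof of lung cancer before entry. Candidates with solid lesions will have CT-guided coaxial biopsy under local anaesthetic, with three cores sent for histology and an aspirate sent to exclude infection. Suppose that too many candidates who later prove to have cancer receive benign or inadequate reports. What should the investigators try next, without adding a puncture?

Model answer. The procedure yields a second sample that is never tested for the condition of interest. When a preferred test disappoints, a useful partner need not outperform it. It need only succeed in some of the cases where the first fails.

Here, eligible patients are being excluded on their cores while their aspirates may contain diagnostic cells. Aspirate cell blocks are less sensitive than cores but, for reasons not established, detect different cancers. Retrospective evidence suggests that adding them halves the misses.

The investigators should aspirate through the introducer before withdrawing it, even after failed coring in a stable patient. They should keep the microbiology portions unfixed, place the remainder in formalin for a cell block, and accept malignancy in either specimen. To measure the gain, they should divide cancers found only by cell block by all confirmed cancers.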